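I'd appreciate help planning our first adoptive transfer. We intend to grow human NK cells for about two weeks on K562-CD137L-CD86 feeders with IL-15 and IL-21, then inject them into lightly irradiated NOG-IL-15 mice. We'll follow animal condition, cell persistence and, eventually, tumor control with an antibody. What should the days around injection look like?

Build the schedule around a cytokine-free rest. Taken straight from IL-15 and IL-21, these cells make irradiated NOG-IL-15 mice lose weight one to two days after injection, usually briefly but severely with some donors. Resting prevents that, and the cells still persist and attack tumors with antibody.

With 2–4 days of culture remaining, wash the cells and return them to medium with no cytokines. Take baseline weights, then give ten million cells in a single intravenous dose. Weigh daily for at least three days, applying your approved humane endpoints.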